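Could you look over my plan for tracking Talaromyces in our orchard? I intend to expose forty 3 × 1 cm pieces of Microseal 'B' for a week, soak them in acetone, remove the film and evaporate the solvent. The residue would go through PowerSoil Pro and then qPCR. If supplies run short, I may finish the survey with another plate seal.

Drop the acetone soak, which can cost you the whole signal for reasons still unknown. Bead-beating the film itself can recover about as much DNA as film-free extraction, although data are limited and outdoor recovery isn't established.

Fold each piece loosely into a bead tube with 800 µL of lysis solution. Beat for two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and icing after each set, then finish the kit.

Some adhesives fail this treatment. However intact another seal looks afterwards, deploy it only if spiked pieces come within about twofold of film-free spores.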